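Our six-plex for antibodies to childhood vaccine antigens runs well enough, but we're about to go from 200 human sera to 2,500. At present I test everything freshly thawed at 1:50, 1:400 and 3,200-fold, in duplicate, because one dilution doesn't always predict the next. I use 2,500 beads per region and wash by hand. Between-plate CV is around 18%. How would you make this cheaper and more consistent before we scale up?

Your biggest saving is replacing six wells per serum with one or two. Using your existing 200 sera, interpolate each dilution against a reference curve and see which keeps most samples in range. I'd expect 1:400, with reruns only for those out of range. Keep 1:50 too if protective thresholds require it. If in-range results still disagree, test 10 mM EDTA for complement interference.

Drop to 1,000 to 1,500 beads per region, provided you still count at least 50, and run single wells with 10% repeated.

For consistency, use an automated magnetic washer, one bead batch and one secondary lot. Put a pooled standard curve, calibrated to WHO standards where available, and low and high controls on every plate. Randomize samples, and confirm CVs below 15% over three pilot days before committing.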